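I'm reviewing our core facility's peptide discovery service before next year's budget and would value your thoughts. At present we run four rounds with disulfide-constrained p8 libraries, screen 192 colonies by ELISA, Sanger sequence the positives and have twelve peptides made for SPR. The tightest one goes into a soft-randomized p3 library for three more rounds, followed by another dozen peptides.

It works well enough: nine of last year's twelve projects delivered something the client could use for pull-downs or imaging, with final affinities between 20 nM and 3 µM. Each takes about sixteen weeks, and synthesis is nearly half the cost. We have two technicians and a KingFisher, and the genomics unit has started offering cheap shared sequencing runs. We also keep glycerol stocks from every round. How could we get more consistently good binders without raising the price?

Your process is mostly sound. I'd add sequencing of every round and pay for it by making fewer, better chosen peptides.

1. Start with last year's glycerol stocks, including the three failures, to see whether colony screening missed good families.
2. For new projects, aim for about 100,000 reads per round, include a no-target control, and choose by family enrichment.
3. Rank candidates by competition phage ELISA, then synthesize six to eight per stage.
4. Mature three families in parallel on the KingFisher, since the tightest starting hit doesn't always improve most. On p3, lower the target concentration each round and finish with an off-rate challenge.
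5. When all hits are tens of micromolar or worse, include any early, dominant clone whose recovery depends on target. Even with negative ELISA and SPR, it may bind weakly and mature well. Randomize weak parents' untouched loops on p8 first, since p3 can lose them.

Pilot this on two projects, tracking cost and final affinity. Keep a small colony screen so that a late shared run can't stall delivery.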